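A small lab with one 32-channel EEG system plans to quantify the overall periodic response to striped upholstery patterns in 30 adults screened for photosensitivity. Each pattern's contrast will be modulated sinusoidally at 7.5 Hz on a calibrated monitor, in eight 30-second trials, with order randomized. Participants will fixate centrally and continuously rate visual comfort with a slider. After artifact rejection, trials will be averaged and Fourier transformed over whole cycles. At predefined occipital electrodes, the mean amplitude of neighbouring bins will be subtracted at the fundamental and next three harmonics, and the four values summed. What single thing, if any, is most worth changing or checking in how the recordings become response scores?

Summing baseline-corrected harmonics works when the response repeats with the stimulus, falls in known frequency bins, sits on a locally smooth noise spectrum and is mostly contained in the harmonics chosen.

A 30-second trial holds 225 cycles and gives a resolution of about 0.033 Hz, so transforming whole cycles places each harmonic on a bin. Averaging stimulus-aligned trials preserves that response. Small eye movements shift the stripes across the retina, but leave the timing of the contrast modulation unchanged, so substantial cancellation is unlikely.

The fundamental lies near the alpha band, and moving the slider will alter mu and beta activity. However, ten bins on either side span only about a third of a hertz each way, narrow compared with those rhythms. Slider movements are also not locked to the stimulus cycle, so averaging reduces their contribution and neighbouring bins estimate what remains. Amplitude subtraction somewhat underestimates weak harmonics, because signal and noise combine as vectors, but up to four minutes of data per pattern should put the dominant components well above the noise.

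The patterns could also produce different waveforms, moving response from the fundamental into higher harmonics. That would undermine a score based on 7.5 Hz alone, but the proposed sum includes 15, 22.5 and 30 Hz, and so captures frequency doubling too. Some response may lie higher, although sinusoidal modulation has no sharp temporal edges and the main cortical deflections last tens of milliseconds, making a dominant contribution there unlikely. Stripes can induce gamma oscillations, but these are largely not phase locked and are a different quantity from the periodic response sought. Finally, predefined occipital electrodes suit a contrast response arising in early visual cortex, and 32 channels cover it adequately.

None of these risks seems large enough to distort the comparison materially, and the scoring should go ahead as planned.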